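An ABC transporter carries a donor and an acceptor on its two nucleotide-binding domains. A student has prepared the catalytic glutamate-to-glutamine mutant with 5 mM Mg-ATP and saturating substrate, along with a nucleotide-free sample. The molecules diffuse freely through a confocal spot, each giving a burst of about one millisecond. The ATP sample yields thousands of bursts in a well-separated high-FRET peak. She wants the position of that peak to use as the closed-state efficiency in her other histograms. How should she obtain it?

A burst reports the conformation a molecule holds while it crosses the spot, and it is unaffected by what the molecule does afterward. The requirements for a reference follow from this.

Suppose a molecule alternates between closed periods averaging τ_closed and open periods averaging τ_open. The chance of catching it closed is p = τ_closed/(τ_closed + τ_open). Among N bursts from active molecules, roughly Np therefore fall in the closed peak.

If opening has a constant rate, the chance that a closed molecule remains closed for a further time t is exp(−t/τ_closed). A large p does not guarantee a long τ_closed, because rapid reclosing also keeps p high. This matters when a reference must stay closed for minutes. The mutant can reopen as quickly as wild type, so one would then measure occupancy and dwell time for both the mutant and vanadate-trapped wild type.

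Here, however, t is one millisecond. Even with a closed lifetime of just one second, only about one closed molecule in a thousand would open during its burst. She needs only enough closed molecules, and her well-populated peak supplies them. She can use the mutant as planned.

1. Select bursts with the same photon threshold used for the other histograms, and remove molecules lacking an active donor or acceptor.

2. Subtract background, and correct the acceptor counts for donor leakage and direct excitation.

3. Calculate E = I_A/(I_A + γI_D) for each burst, where I_A and I_D are the corrected counts and γ accounts for unequal detection efficiencies and quantum yields.

4. Locate the open peak with the nucleotide-free sample, and then fit the open and closed populations in the ATP sample.

5. Report the center of the high-FRET peak. Its statistical uncertainty is roughly s/√n, where s is the peak's standard deviation and n is its number of bursts.

That center is her closed-state efficiency.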